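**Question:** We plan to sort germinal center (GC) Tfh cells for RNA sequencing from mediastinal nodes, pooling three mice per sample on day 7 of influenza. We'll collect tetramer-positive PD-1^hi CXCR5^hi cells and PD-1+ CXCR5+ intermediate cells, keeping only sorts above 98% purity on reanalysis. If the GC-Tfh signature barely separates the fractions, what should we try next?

**Best answer:** Most people would blame sloppy sorting, but your reanalysis cutoff excludes that.

Look instead at how a gate becomes a cell's name. Markers that single out a population in one setting can admit others elsewhere, whose properties then get credited to it. In mouse lung, a genetic label used for capillary cells also marks some artery and vein lining, so even a flawless sort yields a "capillary" profile containing their transcripts.

Your extra population may be an earlier stage. In influenza-draining nodes, GCs begin after day 7, yet the high gate can already be well filled with cells carrying only intermediate Bcl6. You would wrongly conclude that GC-Tfh cells are barely distinctive. Findings vary between labs, so test this before sequencing more.

Run a pilot at days 7 and 14 with fixed gates. Measure Bcl6 mean fluorescence intensity in naive, intermediate and high cells, since percent positive hides the difference. Count GC B cells and image GL7+ IgD-negative areas too. High-gate Bcl6 should climb steeply as GCs mature. Move your sort to a day when GCs are present and that intensity clearly exceeds the intermediate gate's.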